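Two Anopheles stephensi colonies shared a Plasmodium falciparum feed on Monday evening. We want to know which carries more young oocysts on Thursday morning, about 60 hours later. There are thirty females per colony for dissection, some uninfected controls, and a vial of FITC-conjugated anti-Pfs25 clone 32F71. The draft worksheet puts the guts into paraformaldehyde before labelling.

Expected count equals parasites present times detection probability, plus background. Uninfected guts measure only background. Paraformaldehyde apparently drives 32F71's detection of ookinetes to about zero, and oocysts may fare no better, so both colonies could look empty whatever they carry.

To preserve detection, leave the guts whole and unfixed. Stain in detergent-free PBS, initially for 30 minutes at room temperature, wash, and promptly count green-rimmed basal bodies within containment. Before trusting any fixed preparation, compare it with unfixed staining on a split batch known to be infected.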